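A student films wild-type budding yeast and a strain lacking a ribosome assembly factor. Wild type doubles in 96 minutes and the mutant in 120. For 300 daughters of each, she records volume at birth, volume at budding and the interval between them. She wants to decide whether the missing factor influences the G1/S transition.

**What should slower growth alone do?** At these rates, daughters born equally large keep nearly the same G1 duration, so the slower ones bud smaller.

**Would equal volume gain show normal control?** No. Since ln(V_budding/V_birth) = ln 2 × G1 duration/doubling time, a mutant waiting 50 minutes would gain as much as a wild-type cell waiting 40, concealing the delay.

**What should she calculate?** She should group daughters by birth volume, find mutant minus wild-type median G1 duration in each shared group, and average. A positive value beyond replicate noise suggests that the factor promotes G1/S.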